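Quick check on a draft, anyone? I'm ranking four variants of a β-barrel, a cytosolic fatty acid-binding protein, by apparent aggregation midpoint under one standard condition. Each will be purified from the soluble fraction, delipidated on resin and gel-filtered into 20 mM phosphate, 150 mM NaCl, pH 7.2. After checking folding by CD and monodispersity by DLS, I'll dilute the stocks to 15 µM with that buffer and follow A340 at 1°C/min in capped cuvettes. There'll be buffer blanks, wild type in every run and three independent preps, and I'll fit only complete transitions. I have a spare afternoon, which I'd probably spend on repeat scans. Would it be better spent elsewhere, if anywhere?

A fatty acid-binding protein tends to bring lipid along from its expression host, and bound ligand stabilizes the barrel, so unequal loading could masquerade as a difference between variants. The resin step addresses that for all of them. Stripping lipid could itself leave a fragile variant partly unfolded or clumped, but gel filtration, CD and DLS all come afterward, where they would remove or reveal such material. Starting from the soluble fraction also avoids refolding artifacts and residual denaturant.

Dilution is the next place I look, because stocks of different concentrations can carry different amounts of glycerol, imidazole or salt into the cuvette. Here the stocks have been exchanged into the very buffer used to dilute them, so the final compositions match.

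Heating changes the buffer as well as the protein, but phosphate's pKa moves little with temperature, so variants aggregating later will see nearly the same pH. Phosphate and sodium chloride can bind or screen surface charges, and may affect charge variants differently. That is part of the chosen condition, though, and the ranking claims nothing beyond it. Caps limit concentration by evaporation, while blanks show drift from the buffer or optics. The cuvette wall may adsorb some protein, but at 15 µM that should be a small fraction, and erratic seeding from surfaces would tend to show in the repeated wild type.

The ramp makes the midpoint kinetic, and A340 depends on particle size as well as the amount aggregated. I would worry if this were being called a thermodynamic melting temperature. It is labeled an apparent aggregation midpoint, with concentration and heating rate fixed, and fitting only complete transitions avoids guessing a plateau. Three independent preparations capture the variation that matters most for deciding whether two variants really differ.

I can't find a gap that an extra experiment would usefully fill. Spend the afternoon on the repeat scans, which will help a little with any closely spaced midpoints.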